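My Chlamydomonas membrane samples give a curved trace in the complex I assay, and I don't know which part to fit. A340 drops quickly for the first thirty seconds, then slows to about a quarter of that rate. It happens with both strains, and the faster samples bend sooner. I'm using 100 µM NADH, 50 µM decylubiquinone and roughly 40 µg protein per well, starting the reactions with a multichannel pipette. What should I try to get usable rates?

You are most likely running out of decylubiquinone. It can oxidize only half your NADH, and faster samples would exhaust it sooner. The early slope is the one you want, but with a multichannel you are probably missing much of it.

Run 2.5, 5, 10 and 20 µg protein with 100 µM decylubiquinone, keeping ethanol at 1% or less. Start one column at a time and read every five to ten seconds. Choose a loading where rate is proportional to protein and stays linear for two minutes, then fit the same window throughout, within roughly the first 20% of quinone consumption.

To confirm the cause, check your existing traces. Using up 50 µM quinone lowers A340 by about 0.17 in a 200 µL well, measured from the true starting absorbance. Then add more quinone after the bend, which should restore the fast rate. If only fresh membranes restore it, suspect enzyme inactivation and try 1 mg/mL fatty-acid-free BSA at 25 °C. If membrane-free wells also drop early, the quinone is still dispersing, so preincubate it for a few minutes and start with NADH.

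The slow tail may be quinol recycling, which antimycin A plus SHAM should suppress. Subtract matched wells containing 10 µM rotenone, since Chlamydomonas also has alternative NADH dehydrogenases. If that background is large, switch to deamino-NADH.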